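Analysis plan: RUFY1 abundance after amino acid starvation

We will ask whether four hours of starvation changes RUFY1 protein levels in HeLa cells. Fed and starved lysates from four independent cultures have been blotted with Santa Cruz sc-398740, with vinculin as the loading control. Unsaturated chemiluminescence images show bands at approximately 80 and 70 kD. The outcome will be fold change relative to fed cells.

Only the 80 kD band will be quantified, and the outcome will be named long-isoform RUFY1. Although the 70 kD band matches the short isoform's size, with this antibody in HeLa it resists knockdown and is non-specific. Including it as "total RUFY1" would dilute any real change.

Background-subtracted 80 kD signal will be divided by vinculin, then by the same blot's mean fed ratio. All boxes will avoid the lower band. Because supporting evidence is limited, a RUFY1 siRNA lane will verify the assignment for our lot.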